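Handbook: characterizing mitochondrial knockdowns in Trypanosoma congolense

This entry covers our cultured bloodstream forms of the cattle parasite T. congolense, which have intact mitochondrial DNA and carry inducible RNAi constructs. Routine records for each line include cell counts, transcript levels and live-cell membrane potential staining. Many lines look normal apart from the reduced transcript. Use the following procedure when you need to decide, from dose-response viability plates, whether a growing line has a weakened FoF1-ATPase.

The key choice is to challenge the ADP/ATP carrier with carboxyatractyloside. In bloodstream T. brucei, the carrier feeds an ATPase with ample reserve, so partial loss can leave counts and staining normal. Expect a strong knockdown there to shift the oligomycin EC50 only around twofold, but the carboxyatractyloside EC50 by tenfold or more. That rests on little evidence and may not hold in T. congolense, so do not skip step 2.

1. Confirm that you can afford and dissolve enough compound. Whole cells may require millimolar concentrations, far above the 1 µM used on permeabilized cells.
2. Compare the two inhibitors in the parent and a viable known-subunit knockdown, each with and without inducer. Adopt the one with the better shift relative to replicate variation, since potency does not determine discrimination. If neither separates the cultures, go straight to steps 7 and 8.
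3. Allow old complexes to disappear. Start with four days of induction and adjust using counts and immunoblots. Study dying lines early by direct assays, because this test needs growth.
4. Seed induced and uninduced cells on a shared plate, with separate drug-free controls. This keeps plate effects and growth differences from looking like sensitization.
5. Apply nine or ten concentrations at threefold intervals, with the maximum set by step 2. Four orders of magnitude leave room for widely separated curves.
6. Develop with resazurin and compute EC50(uninduced)/EC50(induced). Record a lower bound when uninduced cells stay above half viability. Base the threshold on scatter in parental log ratios, which captures assay noise and inducer effects.
7. Immunoblot for the carrier, because impaired ATP delivery can mimic a hit. Use blue native immunoblots to assess monomers, dimers and free F1, which builds up when Fo is defective. The ratio alone cannot quantify complex loss.
8. Follow ATP-driven polarization with safranin O after permeabilization, because this exposes functional deficits that live-cell staining misses.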